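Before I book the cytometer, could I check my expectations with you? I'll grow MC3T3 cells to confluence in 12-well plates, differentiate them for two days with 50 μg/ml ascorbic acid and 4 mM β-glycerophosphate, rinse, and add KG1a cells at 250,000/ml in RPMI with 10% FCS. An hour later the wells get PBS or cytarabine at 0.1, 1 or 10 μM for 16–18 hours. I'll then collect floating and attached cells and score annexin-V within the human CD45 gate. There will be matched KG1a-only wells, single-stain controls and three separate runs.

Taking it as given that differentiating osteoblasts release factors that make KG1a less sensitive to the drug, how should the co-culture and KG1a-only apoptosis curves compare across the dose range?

The co-culture curve should sit below the KG1a-only curve, shifted toward higher cytarabine concentrations. I'd expect the two to start close together with PBS, separate little at 0.1 μM, and show their clearest gap at 1 or 10 μM, where there is enough killing for protection to be visible. Apoptosis should still rise with dose in both.

My first thought is that the osteoblasts get the drug too, so could you lose the protective layer at the top dose? Cytarabine mainly kills cells that are replicating their DNA, though. Your MC3T3 cells will have reached confluence and then spent two days differentiating, so relatively few should be in S phase, and the exposure lasts only 16–18 hours. To erase the protection, much of the monolayer would have to stop functioning early in that window, which is unlikely for largely quiescent cells. Any that do die are mouse cells and fall outside your human CD45 gate, so they won't be scored as apoptotic KG1a. I wouldn't change the design for that.

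As for the size of the effect, KG1a is fairly resistant and this is a short treatment, so the curves may well not plateau by 10 μM. I can't predict the exact percentages, and three doses will give you a comparison at each concentration more reliably than an EC50. Collecting both floating and attached cells helps, because you'll count the KG1a that cling to the osteoblasts as well as those that have died and come loose.

I'd plot the annexin-positive percentage for both conditions, then compare the increase over each condition's own PBS value, paired within each of the three runs. Protection will appear as a smaller drug-induced increase in co-culture. Go ahead and book the cytometer.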